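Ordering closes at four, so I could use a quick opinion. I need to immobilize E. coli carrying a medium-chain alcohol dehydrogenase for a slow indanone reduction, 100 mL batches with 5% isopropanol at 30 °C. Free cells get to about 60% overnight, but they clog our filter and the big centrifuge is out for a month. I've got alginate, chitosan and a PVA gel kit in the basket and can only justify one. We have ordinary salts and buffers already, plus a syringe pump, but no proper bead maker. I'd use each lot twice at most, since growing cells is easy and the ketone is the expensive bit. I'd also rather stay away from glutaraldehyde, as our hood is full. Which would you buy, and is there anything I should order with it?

Buy the alginate. It sets gently without glutaraldehyde and will easily survive two runs. PVA would earn its price only over many cycles, and chitosan needs an acidic solution that is harder on the cells. Choose a medium-viscosity sodium alginate, and check that your salts include calcium chloride and zinc chloride. Add blunt needles, around 22 gauge, and some nylon mesh or a tea strainer for recovering the beads.

Mix cell suspension with an equal volume of fully dissolved 4% alginate, aiming for about 10 to 20% wet cells. Pump it at roughly 1 mL per minute from 10 cm above gently stirred 0.1 M calcium chloride, which should give beads of 2 to 3 mm. Cure for 30 minutes and rinse. Run the reduction in 50 mM Tris or MOPS at your usual pH with 5 to 10 mM calcium chloride, avoiding phosphate and citrate because they break down the gel.

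Gel a small portion in 2% w/v zinc chloride too, washing it three times with Tris. With Candida parapsilosis, zinc beads can take slow ketones further, possibly by supporting its zinc-dependent reductase. They fade sooner on reuse, which matters little over two runs. Your enzyme probably uses zinc too, but the benefit may not carry over to E. coli, so switch only if conversion improves and ee holds.

Expect a somewhat slower reaction, so first compare both bead types and free cells at 2 to 5 mL with equal biomass. If the beads lag badly, make them smaller or add more, since cells are cheap. If all stall near 60%, suspect equilibrium, which is unfavourable for 1-indanone, and try venting the acetone or raising the isopropanol towards 10%. Extract the spent beads with ethyl acetate too, as they will hold both product and your expensive ketone.

You still need to harvest the cells without the big centrifuge. A benchtop one taking 50 mL tubes will do at this scale, at about 4,000 g for 15 minutes.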